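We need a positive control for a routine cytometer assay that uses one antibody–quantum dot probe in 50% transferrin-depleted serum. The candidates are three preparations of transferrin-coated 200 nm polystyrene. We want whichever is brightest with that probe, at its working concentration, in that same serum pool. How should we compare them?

Labelling in a crowded medium raises the possibility of covered sites, which mislead when brightness is taken to mean amount. In 50% serum, particles like yours give only 5–20% of their buffer signal despite depletion, probably because loose proteins screen epitopes that are still present.

But you are selecting for brightness in that very medium. Screening may well occur, and may differ between preparations, yet the brightest under those conditions is still the one you want. You needn't explain the drop.

Label all three directly in the serum for an hour at 37 °C, and read without washing. Use matched concentrations near 10¹¹ particles/mL, so that each event sums many particles, subtract the probe-only background, and take the highest mean.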